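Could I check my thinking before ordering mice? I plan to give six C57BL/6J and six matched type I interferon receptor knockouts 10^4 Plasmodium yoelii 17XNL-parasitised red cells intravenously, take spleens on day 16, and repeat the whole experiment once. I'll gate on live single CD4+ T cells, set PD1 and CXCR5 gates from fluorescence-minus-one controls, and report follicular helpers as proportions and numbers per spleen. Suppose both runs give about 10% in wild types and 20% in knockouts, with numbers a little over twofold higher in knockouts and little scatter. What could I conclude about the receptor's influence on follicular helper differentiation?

Let's start with what the count is made of: total CD4+ T cells multiplied by the fraction in the PD1+ CXCR5+ gate. Malaria enlarges the spleen enormously, so bigger knockout spleens could raise the count without favouring follicular helpers at all. In that case, though, we would see about 10% in both groups. We instead have a doubled proportion and slightly more than doubled numbers, which implies similar CD4 totals, perhaps a tenth higher in knockouts. Spleen size explains very little, and the numbers also rule out a proportion raised merely by loss of other CD4 cells.

Next we ask what else lights up that gate. Activated effectors express PD1 and can carry some CXCR5, and follicular regulatory cells carry both. Fluorescence-minus-one controls define background without separating these populations. But impostors would have to supply an extra tenth of all CD4 cells to explain the difference. Regulatory cells are normally a small minority of this gate, and by day 16 germinal centres are established, so a distinct double-positive population should be mostly follicular helpers. Bcl6 and Foxp3 staining would sharpen that identification.

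Finally, follicular helpers respond to continuing antigen, so we should follow parasitaemia by smear. A much heavier infection in knockouts could contribute, but both groups will have had abundant antigen for days, and we have no particular reason to expect knockouts to control this parasite worse.

So we could conclude that type I interferon receptor signalling limits the follicular helper response in this infection, with about twice as many accumulating by day 16 in its absence. That is consistent with restrained differentiation, and the design is worth ordering mice for. One time point in a whole-body knockout leaves open whether the receptor acts on T cells directly, and whether it affects commitment, expansion or survival.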